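A pharmacologist who sees Z-VAD-fmk protect infected cells would naturally credit caspases, the host death enzymes it inhibits. But the drug also inhibits a staphylococcal protease that causes similar-looking death, so caspases may receive undeserved credit. Whenever an inhibitor suppresses two contributors, subtraction books both under one name.

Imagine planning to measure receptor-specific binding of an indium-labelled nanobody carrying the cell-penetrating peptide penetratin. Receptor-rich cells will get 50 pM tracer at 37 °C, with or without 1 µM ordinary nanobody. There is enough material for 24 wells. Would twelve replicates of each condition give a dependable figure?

This design also names a difference after the inhibitor's intended target. The receptor stands where the caspases did, and the second contributor is general adhesion to cells. If that falls too, twelve replicates will merely make an inflated figure more precise.

And it can fall. Ordinary nanobody can displace some penetratin conjugate from cells thought to lack the receptor, perhaps by competing for nonspecific contacts. Even “at least this much is specific” is an unsafe claim.

Divide the wells into four groups of six: receptor-positive and receptor-negative cells, ideally a matched knockout, each with and without blocker. Treat them identically, subtract the negative cells' drop from the positive cells' drop, and carry all four errors into the result. Report it as an estimate, since the correction itself has not been validated.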